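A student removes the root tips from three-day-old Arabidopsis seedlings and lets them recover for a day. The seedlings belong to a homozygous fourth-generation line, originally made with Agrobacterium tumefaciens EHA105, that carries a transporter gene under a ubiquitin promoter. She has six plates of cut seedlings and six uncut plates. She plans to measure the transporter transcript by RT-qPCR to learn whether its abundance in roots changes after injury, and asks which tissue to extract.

The natural first choice is to extract the roots, and we can test that choice by considering where the signal comes from.

For an organ, transgene transcript per unit of RNA is roughly proportional to f × e, where f is the fraction of cells containing the construct and e is the average expression in those cells.

When Agrobacterium has just delivered the DNA, f can differ greatly between organs and need not peak at the wound. Young ice plant seedlings treated with EHA105 express mainly in cotyledons, even after root tip removal. In such an experiment, one stains whole seedlings to locate expression before harvesting.

These seedlings, however, inherited the construct. Every cell descends from a transgenic zygote, so f = 1 in every organ, whichever strain made the line. The signal therefore depends on e, which is what the student wants to measure.

She should harvest matching root regions from cut and uncut plates, freeze them immediately, and compare transcript levels against stable reference genes, with no-RT controls. No map of delivery is needed.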